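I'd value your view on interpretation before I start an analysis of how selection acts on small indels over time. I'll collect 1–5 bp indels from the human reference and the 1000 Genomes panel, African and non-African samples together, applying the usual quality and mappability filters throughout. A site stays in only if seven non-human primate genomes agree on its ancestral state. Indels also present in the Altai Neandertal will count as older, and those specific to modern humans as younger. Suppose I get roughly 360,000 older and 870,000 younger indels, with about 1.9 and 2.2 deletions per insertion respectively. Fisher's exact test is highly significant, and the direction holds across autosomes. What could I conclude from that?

Let's draw two bins, older and younger. Going from 2.2 to 1.9 means the older bin has about 14% fewer deletions per insertion, so what else could produce that?

First, interbreeding puts some Neandertal-derived indels into our older bin. These should be a small minority of 360,000, largely rare and outside Africa. Even if they made up a tenth and had the younger ratio, removing them would only move 1.9 to about 1.87. They would blur our contrast slightly, and we can check by repeating it in Africans alone.

Second, an indel missed in Altai gets labelled young. To create the whole gap, we would need to miss shared deletions roughly 10% more often than insertions. That is unlikely for such short events in mappable, high-coverage sequence, where insertions are usually the harder ones to recover.

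So we can conclude that deletions are depleted relative to insertions among older variants, consistent with purifying selection removing deletions more strongly over time. This assumes a stable mutation spectrum and no substantial transmission bias favouring insertions. It doesn't show that insertions are neutral or give a selection coefficient. A steeper drop in conserved sequence would strengthen the selection reading.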